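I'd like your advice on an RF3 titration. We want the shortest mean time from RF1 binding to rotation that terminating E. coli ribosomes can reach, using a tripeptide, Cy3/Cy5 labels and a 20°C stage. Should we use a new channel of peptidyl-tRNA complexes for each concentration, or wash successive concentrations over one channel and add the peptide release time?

Washing over one channel means that only your opening measurement sees untouched material. Any once-only delay then vanishes from the rest of the series, and the curve levels off at the wrong limit. Your later points would all be RF1 rebinding, suggesting that enough RF3 makes termination almost immediate.

It doesn't. A ribosome's first termination includes an activation step before rotation that RF3 cannot accelerate, about 30 s under your conditions. Its cause is unknown, and rebound ribosomes are past it. Adding half a second for peptide release leaves you short by tenfold or more.

Use new channels, include zero RF3, and record six minutes each. Fit first bindings to τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3]), where ka is the activation rate, K the RF3 dissociation constant, and k0 and k3 the rotation rates without and with RF3. The plateau, 1/ka + 1/k3, is your answer.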